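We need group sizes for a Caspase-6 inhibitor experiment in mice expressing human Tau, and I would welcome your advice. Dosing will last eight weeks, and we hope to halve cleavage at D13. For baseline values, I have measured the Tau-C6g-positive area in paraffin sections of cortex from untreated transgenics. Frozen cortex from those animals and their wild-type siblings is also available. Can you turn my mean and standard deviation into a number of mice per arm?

Validate the endpoint before calculating anything. Mouse brain without the epitope also stains with Tau-C6g in paraffin, so your baseline may contain no cleavage signal for a drug to reduce. First, immunoblot the frozen cortex under denaturing conditions alongside recombinant human Tau, both intact and digested with Caspase-6. If transgenics show a Tau-sized band missing from wild types and intact Tau, use its variability to plan group sizes. If only the digest reacts, choose another endpoint. That outcome leaves cleavage undecided, because Tau-C6g can overlook the brain-derived fragment.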